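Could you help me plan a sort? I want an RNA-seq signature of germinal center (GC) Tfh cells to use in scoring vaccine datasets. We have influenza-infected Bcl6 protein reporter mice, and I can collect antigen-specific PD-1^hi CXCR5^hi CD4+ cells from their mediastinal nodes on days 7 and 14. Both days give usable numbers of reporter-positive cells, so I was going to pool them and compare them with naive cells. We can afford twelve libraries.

Cells reach your sorting gate at two different stages. Early priming yields PD-1^hi CXCR5^hi cells before there are GCs, with Bcl6 resembling that of intermediate PD-1+ CXCR5+ cells. Later, differentiation supported by B cells fills the same gate with cells far richer in Bcl6. Both are reporter-positive, so pooling would blend an early activation program into your signature, and vaccines could score well without inducing GCs.

Run a small pilot first, since this pattern has not been consistent across laboratories. On both days, count GC B cells and image GL7+ IgD-negative zones in companion mice. Using one gating template, measure mean reporter intensity, subtract the naive value from the high and intermediate values, and divide the first difference by the second. Expect around 1 on day 7 and considerably more on day 14. Inspect the unnormalized intensities too, because the reference can move.

Sort your GC-Tfh sample only from a harvest with confirmed GCs and Bcl6 distinctly above intermediate. I would make three biological replicates each of naive, day 7 high, day 14 intermediate and day 14 high cells. Build the signature from genes that distinguish the last group from the other three.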